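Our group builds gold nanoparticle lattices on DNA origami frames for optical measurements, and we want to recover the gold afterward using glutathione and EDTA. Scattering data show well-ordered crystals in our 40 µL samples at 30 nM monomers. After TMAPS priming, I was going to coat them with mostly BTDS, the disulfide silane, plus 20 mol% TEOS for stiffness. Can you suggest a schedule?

Drop the TEOS, since even that share could lock your gold in. It probably outruns the bulky BTDS and creates a framework that reduction cannot cut.

BTDS alone needs a large dose. Add about 1.9 µL undiluted to the primed crystals at 4°C, warm stepwise to room temperature over roughly eight hours, and shake overnight. Increase amount and duration if unreduced lattices fail in magnesium-free EDTA buffer.

Reports are sparse and conflicting, so confirm on a spare sample that glutathione followed by chelation takes the lattice apart.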